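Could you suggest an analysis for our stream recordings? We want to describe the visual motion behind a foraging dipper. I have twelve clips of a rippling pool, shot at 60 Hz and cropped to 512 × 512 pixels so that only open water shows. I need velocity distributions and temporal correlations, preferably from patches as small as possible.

These images arise as light reflects from similar, constantly deforming ripples. Small patches can therefore match the wrong ripple, producing false jumps even with the default 31 × 31 Kanade-Lucas-Tomasi tracking window.

Enlarge the window to about 129 × 129 pixels to pool many ripples, and use one pyramid level to keep the search nearby. Allow 8 pixels of forward-backward error, since a strict limit can discard most tracks. You will lose fine detail. These values rest on informal tuning, so overlay your tracks on the clips and look for jumps.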